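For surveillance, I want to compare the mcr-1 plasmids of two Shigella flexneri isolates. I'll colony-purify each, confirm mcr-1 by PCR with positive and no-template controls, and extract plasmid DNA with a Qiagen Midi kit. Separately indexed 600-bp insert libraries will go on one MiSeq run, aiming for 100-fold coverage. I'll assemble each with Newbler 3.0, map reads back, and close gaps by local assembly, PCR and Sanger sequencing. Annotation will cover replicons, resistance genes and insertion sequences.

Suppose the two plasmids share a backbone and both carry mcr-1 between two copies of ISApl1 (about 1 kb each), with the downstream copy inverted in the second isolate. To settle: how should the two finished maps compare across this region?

Let's follow the plasmid from the picked colony into the flask. It is copied through a few dozen generations, with mcr-1 sitting between two matching stretches of DNA. In the first isolate those point the same way, so recombination could loop the gene out, and ISApl1 can also move it by transposition. In the second they face each other, so recombination could flip the segment between them. Could we be sequencing something different from what we picked? A rearrangement would have to happen very early or take over the culture to change the consensus. These events are normally rare per generation, so after colony purification we expect a small minority at most. Once the cells are chilled and lysed, the arrangement is effectively fixed.

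Next our molecule is broken into 600-bp pieces, none of which spans a 1-kb ISApl1. Newbler will probably collapse the copies and break the contigs there. Does that lose the inversion? It doesn't, because reads crossing each junction still tell us which end of the element adjoins which unique sequence. In the first plasmid, the mcr-1 segment meets one left end and one right end, while in the second it meets the same end twice. What those reads cannot settle is which way the whole segment faces relative to the backbone between inverted copies. Our PCR and Sanger step settles that, provided we prime in unique DNA on either side of each copy. These are easy products of roughly 1.5 kb.

So the finished maps should show the real difference. We expect the shared backbone and the same mcr-1 segment, flanked by two ISApl1 copies in direct orientation in the first isolate and by oppositely oriented copies in the second, with the downstream one reversed. Contig breaks in the draft assemblies are expected and should disappear on finishing.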